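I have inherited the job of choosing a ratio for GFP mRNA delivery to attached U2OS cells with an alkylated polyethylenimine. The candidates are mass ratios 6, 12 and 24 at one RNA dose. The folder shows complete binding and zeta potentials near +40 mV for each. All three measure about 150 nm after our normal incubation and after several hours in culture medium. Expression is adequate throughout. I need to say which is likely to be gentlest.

The usual choice is the least polymer that binds the RNA, and its flaw is that binding does not guarantee dispersion. With lipid-modified carriers, a low ratio can form micron-sized aggregates that probably settle and overdose the cells. Here, though, ratio 6 stays near 150 nm even in medium, just like the others. That rules out the concern and leaves extra polymer as the likely source of harm. I will go ahead with ratio 6, keep our mixing buffer, and confirm tolerance with the routine viability assay.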